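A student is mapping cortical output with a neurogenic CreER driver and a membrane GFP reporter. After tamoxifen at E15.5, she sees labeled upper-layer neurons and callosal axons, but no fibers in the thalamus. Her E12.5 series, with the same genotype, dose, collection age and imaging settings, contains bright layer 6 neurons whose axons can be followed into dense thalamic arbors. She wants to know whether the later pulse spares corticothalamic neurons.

Target signal is roughly the number of tagged neurons projecting there multiplied by the detectable signal per neuron. An empty target therefore means that either factor could be near zero. When a reporter might fail in the missing cell type, separating the factors requires a positive control and another reporter.

Here, the E12.5 series shows that corticothalamic axons are bright under identical conditions. The second factor is substantial, leaving few or no tagged corticothalamic neurons as the explanation. She can report that E15.5 induction largely spares them, without another cross.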